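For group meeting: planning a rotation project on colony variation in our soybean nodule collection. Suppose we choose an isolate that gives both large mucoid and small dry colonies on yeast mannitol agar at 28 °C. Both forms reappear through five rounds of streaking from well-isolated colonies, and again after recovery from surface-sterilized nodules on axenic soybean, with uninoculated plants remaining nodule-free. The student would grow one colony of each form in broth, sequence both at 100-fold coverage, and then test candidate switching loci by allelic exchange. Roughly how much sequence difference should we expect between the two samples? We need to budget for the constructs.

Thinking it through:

If this is one strain switching, I would expect anything from no differences to a handful, perhaps a repeat tract, an inversion or an insertion sequence. Rapid switching in broth could blur even those. But that estimate assumes the two forms share a genome, so I first want to see whether your observations establish that.

Five rounds of streaking would remove a casual contaminant. However, a well-isolated colony need not come from one cell. Soybean rhizobia can clump and make sticky polysaccharide, especially on mannitol, so two strains could travel together through every streak. The nodule passage sounds more decisive, but a nodule can house two strains, or a nodulator and a passenger, and surface sterilization spares both. The clean uninoculated plants show that the nodulating bacteria came from your inoculum, without showing that it was pure.

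So both tests could be passed by a persistent mixture, and neither follows a verified single cell giving rise to both forms. True switching remains plausible, but for a mucoid nodule isolate purified only by streaking, I lean modestly toward two lineages. Each colony would then be enriched for one partner, and the variant list would mostly reflect ancestry. Your 100-fold coverage should reveal that, but could not tell you which difference controls morphology.

I would therefore be prepared for tens of thousands of SNPs or more, plus differences in gene content, or even genomes that barely align. Don't commit the construct budget yet. Have the student disperse the cells with a little Tween, isolate microscopically verified single cells, and see whether their descendants still give both forms. If they breed true and their genomes diverge widely, there is probably no switch to target. If one cell yields both, sequence that pair and budget for a few constructs.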